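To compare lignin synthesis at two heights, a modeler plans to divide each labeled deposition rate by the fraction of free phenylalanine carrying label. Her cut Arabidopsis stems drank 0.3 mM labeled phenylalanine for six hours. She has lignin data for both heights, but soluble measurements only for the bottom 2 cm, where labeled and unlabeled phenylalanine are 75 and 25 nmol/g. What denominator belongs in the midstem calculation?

Unlabeled phenylalanine is made throughout the stem, whereas label must pass the lignifying base, which apparently captures much of it. The unlabeled pool U therefore stays similar while the labeled pool L falls roughly 25-fold.

Midstem enrichment is then approximately (L/25)/(L/25 + U) = 3/28, or 0.11. Borrowing the basal 0.75 would understate synthesis about sevenfold. Estimating L from uptake minus unfed demand also inflates it, partly because feeding seems to stimulate consumption.

The factor of 25 is provisional, so measure both midstem pools over time before reporting a rate.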